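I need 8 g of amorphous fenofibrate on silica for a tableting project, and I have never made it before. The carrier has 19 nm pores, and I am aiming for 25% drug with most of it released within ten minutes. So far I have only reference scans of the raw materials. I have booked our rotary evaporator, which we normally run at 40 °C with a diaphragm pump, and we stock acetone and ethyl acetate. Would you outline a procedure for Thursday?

Your most useful change is to leave the pump off until the solvent has visibly gone. Your normal settings can leave some fenofibrate crystalline and cost roughly twenty percentage points of release. Heat probably helps by holding the drug in solution while the silica takes it up, and the liquid cannot get hot while boiling under vacuum.

1. Dissolve 2.0 g of fenofibrate in 100 mL of ethyl acetate, then add 6.0 g of silica. Material made from boiling acetone may keep less well.
2. Open the vent, rotate at around 50 rpm, and warm the bath enough to maintain boiling at 77 °C. Allow up to about half an hour.
3. When you see no more liquid, bring the pressure under 10 mbar for 30 minutes. The ideal temperature for this stage is unknown, so measure the solvent left behind.
4. Examine new and stored samples by calorimetry and X-ray diffraction, which can catch traces that calorimetry overlooks.
5. Track release for two hours under non-sink conditions before tableting, because powders that look almost equally amorphous can dissolve quite differently.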